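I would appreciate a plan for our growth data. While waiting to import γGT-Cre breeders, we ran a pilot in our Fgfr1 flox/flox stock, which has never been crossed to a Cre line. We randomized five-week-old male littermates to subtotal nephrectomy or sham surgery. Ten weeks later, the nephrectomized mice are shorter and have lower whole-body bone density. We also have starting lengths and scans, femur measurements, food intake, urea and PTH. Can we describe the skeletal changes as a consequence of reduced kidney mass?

Yes, your design supports that reading. Attribution becomes harder in γGT-Cre knockouts, where the gene may be deleted in the spine despite a negative long bone, and vertebral defects may alter length and density. Your pilot animals have no Cre, so that route is closed. Both groups share the same intact floxed allele, and there is no reason to add spinal excision testing.

1. Compare final body length by surgical group, adjusting for starting length and including litter as a block.
2. Do the same for whole-body density, using the starting scan as the covariate. Give both differences with confidence intervals.
3. Present femur length and density as supporting outcomes. Show bone mineral content and area too, since smaller bones tend to have lower projected density.
4. Use urea and PTH to document renal impairment and the hormonal response. Report food intake, because reduced appetite is one way kidney disease slows growth.
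5. Account for every death or exclusion.

You can then report the differences as effects of subtotal nephrectomy relative to sham surgery.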